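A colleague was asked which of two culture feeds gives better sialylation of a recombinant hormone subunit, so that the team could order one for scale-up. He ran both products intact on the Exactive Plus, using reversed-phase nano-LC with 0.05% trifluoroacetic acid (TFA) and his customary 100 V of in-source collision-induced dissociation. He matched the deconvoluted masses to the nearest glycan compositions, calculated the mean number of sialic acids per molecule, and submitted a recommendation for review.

Rerun both products with All Ion Fragmentation at 10 eV before ordering either feed. TFA adducts can pass for extra glycoforms and drain signal from real ones, distorting the sialylation average. His source setting offers no assurance, since even that maximum voltage may remove essentially none, while the collision cell's lowest setting can remove most.

To verify the cleanup, pick a strong, a medium and a weak glycoform. Sum the top three isotopes over the top three charge states, then repeat at offsets of n × 113.993/z, for n from 1 to 3 and charge z. Compare adducted-to-unadducted ratios in triplicate with the cell activation on and off, because this behavior is not established across proteins.

If satellites persist and the separation has room to spare, keep the activation and change completely to 0.05% difluoroacetic acid. Reselect charge states and use offsets of n × 96.002/z. Merely reducing or blending TFA will leave adducts.

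Since the decision concerns sialylation, confirm that activation does not increase losses of 291.095 Da. Then recalculate from glycoforms that are clean in all three runs, treating their compositions as proposed.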